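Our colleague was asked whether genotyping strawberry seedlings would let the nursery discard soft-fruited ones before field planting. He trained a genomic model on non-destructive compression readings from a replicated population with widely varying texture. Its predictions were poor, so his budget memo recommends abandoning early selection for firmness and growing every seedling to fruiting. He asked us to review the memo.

A compression reading comes from deforming the whole berry, so it may mix skin, flesh, size and turgor, obscuring inherited differences. Hand scores can predict much better, which could reverse his recommendation. He should have trained assessors rate skin by thumb rub and flesh by gentle squeeze on separate nine-point scales, adjust for assessor and picking date, and retrain on each. Since the evidence is limited, he should compare heritability and held-out prediction in this population, keeping both scores primary unless compression equals them. The budget decision should wait until then.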